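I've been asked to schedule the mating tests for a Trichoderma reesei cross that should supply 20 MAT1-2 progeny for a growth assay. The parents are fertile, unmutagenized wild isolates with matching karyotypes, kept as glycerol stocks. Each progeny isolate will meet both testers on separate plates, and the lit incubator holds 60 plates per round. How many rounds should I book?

The booking rests on a segregation ratio, and I'll be applying it to spores that live, which needn't represent everything meiosis makes. If a parent carries rearrangements or harmful mutations, some products can die and take linked alleles with them. That may be why mutagenized RutC30, crossed with a CBS999.97 derivative, leaves only about a quarter MAT1-2. A shortage like that would cost me extra rounds.

But it calls for a parent with that sort of history. Mine are both wild and their chromosomes match, so 1:1 is the reasonable default, and I needn't run a pilot. Forty isolates would give 20 MAT1-2 on average, and 51 give about 95% assurance against ordinary sampling luck. At two plates each, that's 102 plates. I'll book two rounds.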